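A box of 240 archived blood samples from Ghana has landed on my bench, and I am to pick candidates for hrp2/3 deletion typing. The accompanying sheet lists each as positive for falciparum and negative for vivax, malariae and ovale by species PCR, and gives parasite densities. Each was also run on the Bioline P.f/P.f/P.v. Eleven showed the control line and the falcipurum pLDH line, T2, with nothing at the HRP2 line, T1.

I should send all eleven for deletion typing as HRP2-negative falciparum, in the ordinary way.

I would hesitate if the cassette were my only evidence of species. Malariae and ovale can light up T2 by itself, and may do so most of the time, so in untyped patients that pattern belongs under "species unresolved". Experience of this varies from lab to lab, and the way to check is to set the lines beside PCR species. My sheet already does that. Every sample contains falciparum and tested negative for the other three, so there is no species question left to settle.

Next I will look at the densities, since a weak infection can miss a line with its genes intact. Then I will request hrp2 and hrp3 assays with intact and deleted controls, plus single-copy falciparum genes to show that there is enough amplifiable DNA. The eleven stay in the falciparum total throughout, and I will call them suspected deletions until the genotypes arrive.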